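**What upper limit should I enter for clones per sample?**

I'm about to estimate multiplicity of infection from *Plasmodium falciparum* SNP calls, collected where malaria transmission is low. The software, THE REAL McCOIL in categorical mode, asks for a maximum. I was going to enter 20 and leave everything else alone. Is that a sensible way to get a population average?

A lone clone gives no true heterozygous calls, so samples without any should score about 1. With maxCOI 20 and the default start of 15, however, some single-clone samples in simulated low-transmission falciparum data score in the teens, raising the average. A cap at the true maximum does better.

Use a locally realistic cap, keep the starting value inside it, and report both. Try the highest value from earlier independent local surveys, though that choice has no established benefit. Then compare estimates with heterozygous-call counts, and regard high scores from samples with none as probable artifacts.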